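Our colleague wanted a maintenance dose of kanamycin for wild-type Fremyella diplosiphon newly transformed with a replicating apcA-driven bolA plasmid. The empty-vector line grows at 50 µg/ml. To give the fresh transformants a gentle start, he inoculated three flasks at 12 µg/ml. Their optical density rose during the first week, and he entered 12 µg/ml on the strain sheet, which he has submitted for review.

That entry is premature, because first-passage growth can suggest a dose about four times too high. This strain may sustain less than a tenth of the empty-vector dose, probably because stronger selection favors extra plasmid copies and lethal BolA levels. He should move cells now to 3.5 µg/ml, treat that as the probable ceiling, and hold a reserve near 2. At each of several subcultures, he should pellet a sample and look for blue or pink supernatant, indicating lysis. The sheet should list a dose that repeatedly yields intact, plasmid-bearing cells.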